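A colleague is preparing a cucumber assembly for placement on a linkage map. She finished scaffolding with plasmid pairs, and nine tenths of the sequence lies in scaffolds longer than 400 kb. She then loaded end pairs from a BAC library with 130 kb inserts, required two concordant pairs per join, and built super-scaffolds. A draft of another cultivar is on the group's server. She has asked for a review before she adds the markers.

Her procedure is sound, and she can add the markers.

The thing to examine in such a run is scaffold length relative to insert length. When scaffolds are only a quarter to a sixth as long as the inserts, BAC pairs jump over immediate neighbors. Separate chains then thread through the same region and inflate its length. Such an assembly needs shorter-range joins first, which can be taken from the order and orientation of sequence in a related cultivar's draft.

Nearly all of her sequence, however, is in scaffolds at least three times as long as an insert. A 130 kb clone cannot jump over a 400 kb scaffold, so pairs connecting these scaffolds identify neighbors. She has no need to bring in the other cultivar.

She should keep the two-pair rule, which guards against chimeric clones, and finish with the ordinary checks. These are to compare total span with expected genome size, plot genetic against physical marker positions, and inspect any join that unites different linkage groups.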